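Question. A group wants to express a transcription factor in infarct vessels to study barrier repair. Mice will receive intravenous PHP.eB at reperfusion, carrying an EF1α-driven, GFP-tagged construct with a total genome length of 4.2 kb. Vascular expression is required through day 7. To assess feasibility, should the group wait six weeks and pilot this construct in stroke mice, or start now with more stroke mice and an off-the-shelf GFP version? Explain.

Model answer. Packaging capacity is no obstacle, since 4.2 kb is within AAV's limit of about 4.7 kb. The real difference is that the faster option measures a proxy. Where the missing ingredient can modify the tissue that admits the vector, a proxy may be systematically wrong, and extra animals only make the wrong estimate more precise.

GFP alone labels infarct vessels persistently, with endothelium forming about half of labeled cells at a week, so the quick pilot would look encouraging. However, at least one transcription factor, NeuroD1, leaves that share near 1%. Because the cause is unknown, one cannot say whether this factor will do likewise, but the group risks committing to a vascular experiment with little vascular expression.

It should wait. Capsid and promoter alone do not fix which cells express a vector, so feasibility must be tested with the intended cargo in the intended injury. The group should use the final dose and timing, include injured and healthy GFP comparators, and stain for GFP, CD31 and the factor on days 3 and 7. If vessels look negative, it should test CD31-sorted cells for cargo RNA and vector genomes before declaring that delivery has failed.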